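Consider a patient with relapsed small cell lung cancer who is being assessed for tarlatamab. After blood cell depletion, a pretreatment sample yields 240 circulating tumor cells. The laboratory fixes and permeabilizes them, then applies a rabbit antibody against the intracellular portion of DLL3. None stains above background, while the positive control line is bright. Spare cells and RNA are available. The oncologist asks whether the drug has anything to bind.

Stain the spare cells for DLL3's extracellular domain, ideally unpermeabilized, because tarlatamab binds there. Altered splicing can apparently remove the tail epitope in a tumor that still responds, and control lines cannot reveal a patient's splicing. Also amplify and sequence the transcript's tail-encoding region alongside a positive control. Surface staining with altered splicing supports a false negative, whereas two negative stains with little transcript support low expression. Evidence is sparse, and these checks lack clinical validation. Meanwhile, report "cytoplasmic epitope not detected", and never withhold treatment on this stain alone.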